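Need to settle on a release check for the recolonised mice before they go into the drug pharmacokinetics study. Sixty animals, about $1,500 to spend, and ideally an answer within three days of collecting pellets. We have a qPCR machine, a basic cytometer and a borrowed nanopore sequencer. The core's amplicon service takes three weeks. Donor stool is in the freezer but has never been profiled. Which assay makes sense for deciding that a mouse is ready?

Use full-length 16S sequencing on the nanopore, backed by total 16S qPCR on the same extracts. Sequencing shows whether the community resembles the donor's, and qPCR shows whether bacterial load has recovered. Load alone, by qPCR or cytometry, would pass a failed transfer, because it can recover within days of stopping antibiotics even without donor bacteria.

One flow cell, barcoding, extractions and qPCR will take most of your budget, so price them first. The standard 16S kit has 24 barcodes, meaning three runs with washes between, while 96-sample barcoding fits everything into one.

- Beforehand, profile three donor aliquots and pellets from a few untreated mice from both the donor and recipient colonies. This rehearses the workflow and shows normal variation and which taxa distinguish the colonies. Keep the run short and wash the flow cell for reuse.
- On day one, two to three weeks after the last dose, collect and weigh pellets, extract with bead beating, and run qPCR and a roughly 25-cycle 16S PCR. Include donor stool and a blank.
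- On day two, sequence to around 10,000 to 20,000 reads per mouse.
- On day three, classify with Emu or EPI2ME and compare at genus level, or species level where needed to separate the colonies.

Fix the pass rules before seeing recipient results. Reasonable starting points are a load within about threefold of untreated mice, detection of at least 80% of the donor genera above 1% abundance, and Enterobacteriaceae below about 1% unless the donor carries more. Also require most donor-specific taxa and few recipient-specific ones, since native regrowth can restore shared genera. These are working thresholds, so check that untreated donor-colony mice pass and untreated recipient-colony mice fail. Retest failures after a week, redosing if needed, and look for clustering by cage. If native flora returns throughout, pilot before redosing everyone, as some transfer directions fail despite antibiotics.

If the sequencer or budget falls through, run qPCR for total bacteria, Muribaculaceae, Bacteroides, Lachnospiraceae and Enterobacteriaceae against the donor stool. It takes a day and catches gross failures, though it can mistake native regrowth for engraftment. Sending donor DNA to the core now would help you choose those targets.

Freeze another pellet from each mouse on drug dosing day, so you can check any pharmacokinetic outlier against the flora it had at the time.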